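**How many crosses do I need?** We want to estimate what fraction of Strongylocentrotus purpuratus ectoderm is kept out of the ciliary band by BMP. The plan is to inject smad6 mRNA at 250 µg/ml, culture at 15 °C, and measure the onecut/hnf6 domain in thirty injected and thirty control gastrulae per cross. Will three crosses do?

**Best answer.** Every cross repeats the same subtraction at a single inhibitor dose. If that dose reaches a relative of the intended target, every replicate carries the same bias. Some CDK4 inhibitors show how much dose can matter: proliferation proteins fall at moderate doses but partly rebound at high ones, probably because related enzymes are hit.

BMP's relative here is Nodal, which excludes ciliary band from the ventral side. Suppress both and you would count ventral ectoderm as BMP's territory, inflating your fraction.

In Paracentrotus lividus, Smad6 is BMP-selective only at low doses. Below about 180 µg/ml, onecut/hnf6 expands dorsally. Above about 220, Nodal targets also disappear and it fills the ectoderm. For your species this is only a suspicion, so spend the first cross on a series, say 100 to 400 µg/ml. Look by in situ hybridization for a dose that removes dorsal msx but preserves the Nodal target chordin in swimming blastulae. Then run three crosses at that dose, and let their variation decide whether you need more.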